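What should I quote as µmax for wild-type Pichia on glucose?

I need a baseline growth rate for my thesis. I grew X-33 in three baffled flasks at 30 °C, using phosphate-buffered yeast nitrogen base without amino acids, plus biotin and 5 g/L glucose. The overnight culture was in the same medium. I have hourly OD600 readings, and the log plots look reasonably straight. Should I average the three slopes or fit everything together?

Average the separate slopes, but rerun the flasks with histidine first. Although sold as wild type, X-33 has a defective His4 enzyme (C557G). It grows slowly without histidine, so even a straight log plot may reflect histidine synthesis and underestimate the maximum on glucose.

Add 40 mg/L filter-sterilized L-histidine to both the overnight culture and the flasks. Your glucose should yield about 2.5 g/L dry cells, which need roughly 25–38 mg/L. Run replicates at 0 and 80 mg/L too, and fit ln(OD) against time over the exponential phase. Accept 40 mg/L if 80 is no faster, and otherwise double again. The size of the error is not well established, so calculate yours as 1 − µ(without)/µ(with).

If the thesis needs a true wild-type number, measure Y-11430 (CBS7435), the unmutagenized ancestor. X-33 inherited over 70 other mutations from GS115 and has an altered cell wall, none of which histidine repairs. Whichever rate you quote, give the strain and supplement beside it.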